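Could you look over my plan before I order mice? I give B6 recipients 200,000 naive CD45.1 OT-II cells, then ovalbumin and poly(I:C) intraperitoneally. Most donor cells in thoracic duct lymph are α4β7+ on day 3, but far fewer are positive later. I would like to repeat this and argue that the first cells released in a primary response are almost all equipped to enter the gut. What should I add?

Add mice given only 5,000 cells, and compare their day 3 mesenteric nodes with those from your usual transfer. Large OT-II inputs raise the early α4β7+ fraction, although competition for priming would suggest a reduction. Your lymph peak is therefore probably inflated. Its later fall cannot tell you by how much, because the response itself also changes with time.

Run 5,000, 50,000 and 200,000 cells with the same immunization, harvesting on days 3 and 5. Use nodes, since the smallest transfer leaves too few early blood cells to phenotype. Calculate high-dose minus low-dose percent α4β7+, with confidence intervals. Expect a positive gap that approaches zero by day 5.

Before attributing any gap to altered exit, weigh terminal blood and divide donor cells per gram by donor cells in the nodes, subset by subset. This rough proxy should be similar across doses, as should CXCR5+ frequency.

You can keep 200,000 cells for cannulation if you need the yield. Show the low-dose node control alongside it, and describe the early phenotype as dose-dependent.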